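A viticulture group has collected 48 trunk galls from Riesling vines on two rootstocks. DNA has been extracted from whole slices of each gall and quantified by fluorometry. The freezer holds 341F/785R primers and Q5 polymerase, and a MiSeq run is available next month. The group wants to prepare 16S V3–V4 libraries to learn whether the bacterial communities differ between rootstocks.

Amplicon reads arise from whichever templates the primers can extend on. Chloroplasts and mitochondria descend from bacteria, so their abundant ribosomal genes amplify with 341F/785R, and chloroplast takes most reads.

Extension depends on a paired 3′ end. Therefore, align the reverse primer against both grape organelles and end it on a base conserved in bacteria but different in chloroplast. This alone can nearly eliminate chloroplast reads without blockers. Check database coverage, since Cyanobacteria and some other groups will suffer.

The mismatch must also survive PCR. Expect Q5 to proofread it away, restoring chloroplast amplification. It follows that you should order the primer with a phosphorothioate bond between its last two bases, which resists excision, or use non-proofreading Taq from the outset.

Evidence for editing comes from other templates, and results are mixed, with an unexplained exception in galls. Sequence a few extracts with both standard and modified primers. Only if chloroplast almost vanishes should you provisionally expect 30–90% bacterial reads. Mitochondria, which still amplify, supply most of the rest.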